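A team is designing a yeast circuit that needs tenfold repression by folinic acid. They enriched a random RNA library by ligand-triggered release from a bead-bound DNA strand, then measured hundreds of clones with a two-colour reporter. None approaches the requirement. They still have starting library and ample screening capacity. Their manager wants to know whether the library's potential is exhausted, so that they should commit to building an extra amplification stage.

A hasty answer would treat the best measured clone as the library's ceiling, although the data mainly represent RNAs able to dock.

Let h be a sequence's probability of hybridising and r its probability of release by ligand. After n rounds, its abundance scales roughly as (hr)^n. If folding over the docking site cuts h tenfold, seven rounds impose a ten-million-fold handicap, regardless of regulatory strength. Screening more of that pool cannot realistically compensate.

Removing h requires a separate selection from the starting library on ligand-coupled resin, with the binding groups left exposed. Run about ten rounds, eluting with roughly 500 µM free ligand. Switching now earns no reward, so even a pool with an inactive median may hold the winner.

At hit frequency f, N clones miss it with probability about exp(−Nf). Setting this to 5% gives N ≈ 3/f, or 1,500 late-round clones for one in 500. Measure each clone's normalised expression ratio, confirm outliers and tune their closing stems before deciding on amplification. How often this uncovers a better switch is poorly established, so compare the best clone from each selection.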